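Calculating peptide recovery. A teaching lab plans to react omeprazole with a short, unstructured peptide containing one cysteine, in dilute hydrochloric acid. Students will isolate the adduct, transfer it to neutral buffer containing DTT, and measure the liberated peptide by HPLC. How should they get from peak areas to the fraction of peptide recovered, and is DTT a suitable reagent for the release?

Reduce the isolated adduct with excess fresh DTT, just as planned. DTT fails to free cysteines when unacidified omeprazole modifies Giardia triosephosphate isomerase at neutral pH, probably because that adduct is not a disulfide, though it could be a buried one. Neither explanation applies here. Acid activates the drug to the form that makes disulfides, and a short, unstructured peptide has nowhere to bury the bond.

The calculation follows from how the signal arises.

1. Each peptide has one cysteine, so cleaving one molecule of adduct gives one molecule of free peptide. If the starting adduct concentration in the reduction mixture is C, complete release gives free peptide at that same concentration.

2. Within the detector's linear range, peak area is proportional to concentration at a fixed injection volume. Inject known concentrations of reduced peptide and fit A = sc, where A is area, c is concentration and s is the slope. Use the free peptide's peak throughout, because the attached drug gives the adduct a different response.

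3. Some free peptide may accompany the isolated material. Inject an unreduced portion at matching dilution, and call its free peptide area A0.

4. Incubate another portion with 5 mM DTT near pH 7.5, keeping the adduct well below that concentration. Inject samples at 15 minutes and at intervals afterward until the peptide peak stops growing. Call its final area A1. The concentration released is (A1 − A0)/s.

5. Handling can lose material. Take a known amount of drug-free peptide through the same reduction and transfers, and let r be the fraction found. The corrected concentration released is (A1 − A0)/(sr).

6. Divide by what was available, which gives the fraction recovered as F = (A1 − A0)/(srC).

The free peptide peak should grow as the adduct peak disappears. Use DTT for the release and have the students report F.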